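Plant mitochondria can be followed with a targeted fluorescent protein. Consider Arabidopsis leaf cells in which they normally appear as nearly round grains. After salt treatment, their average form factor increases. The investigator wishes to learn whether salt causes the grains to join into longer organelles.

Such scores arise when software outlines blurred fluorescent objects and computes perimeter²/(4π × area). Round grains start near the lower limit of 1, so both joining and budding can increase the value.

Establish which way size changed before choosing an explanation. Prepare leaves from several plants for electron microscopy at the imaging time, and compare distributions of longest profile diameter, using about 100–150 mitochondria per treatment. A downward shift suggests fragmentation, whereas an upward shift with uninterrupted tubules suggests elongation. Evidence for the budding explanation is limited and comes from animal cells, so test it in leaves.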